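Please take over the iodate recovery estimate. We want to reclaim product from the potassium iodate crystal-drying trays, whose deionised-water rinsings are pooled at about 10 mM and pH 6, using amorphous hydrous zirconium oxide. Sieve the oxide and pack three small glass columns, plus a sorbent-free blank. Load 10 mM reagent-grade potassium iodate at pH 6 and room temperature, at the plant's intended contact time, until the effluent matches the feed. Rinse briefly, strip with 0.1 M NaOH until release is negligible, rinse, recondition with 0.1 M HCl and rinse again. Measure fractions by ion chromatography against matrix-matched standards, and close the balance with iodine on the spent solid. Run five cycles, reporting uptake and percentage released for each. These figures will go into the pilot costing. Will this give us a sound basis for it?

Iodate disappearing from a column effluent could reflect binding, liquid held in the bed or conversion to another iodine species. Only reversible binding supports the costing. The blank accounts for the apparatus, though not for the oxide's pores. However, at 10 mM, roughly one millilitre of pore liquid per gram would hold only 0.01 mmol, against a plausible uptake of very roughly several tenths of a millimole. An inactive sorbent would therefore be obvious from almost immediate breakthrough and negligible stripped iodate.

Reduction is unlikely because the feed contains no evident reductant and zirconium(IV) is not one. Hydrochloric acid might raise concern, but it is dilute and follows exhaustive stripping. Ion chromatography distinguishes iodate from iodide, and matrix-matched standards address the effects of hydroxide and chloride. Iodine measured on the spent solid independently separates permanent retention from unexplained loss.

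A reagent-grade feed would often overstate performance, because phosphate, sulfate and fluoride compete strongly for this oxide. Here, though, the real stream is product crystals dissolved in deionised water, so the substitute matches its composition, concentration and pH closely. Using the plant's contact time also avoids crediting the sorbent with capacity reached only after impractically long exposure.

Regeneration could change the material. Alkali displaces iodate and leaves a surface unfavourable to anion binding, but the acid step restores protonation. Ageing, residual chloride or persistent iodate may make later cycles differ from the first, and five separately reported cycles should reveal those early trends. They cannot establish service life, and the alkaline sodium-containing eluate will still need processing into product, but those are separate costing items that do not invalidate the uptake and release figures.

The study should proceed as planned. The main remaining risk is slow deterioration beyond five cycles, which is a proper question for the pilot itself. There is good reason to be fairly confident that these measurements will give a sound basis for costing the capture and stripping steps.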